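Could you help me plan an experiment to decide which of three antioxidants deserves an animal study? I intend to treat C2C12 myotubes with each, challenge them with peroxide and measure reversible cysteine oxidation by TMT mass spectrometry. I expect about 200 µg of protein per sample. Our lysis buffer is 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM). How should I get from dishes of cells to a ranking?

Clean up the lysates by SP3, which captures protein on carboxylate magnetic beads with ethanol, and load them at pH 6.0. You might be tempted to neutralize them to resemble a conventional binding buffer. That only adds handling, because mouse cell protein binds well from your buffer, even with 100 mM NEM.

1. Grow replicate dishes for each compound, for peroxide alone and for no treatment. Include matched total-thiol controls, which you will lyse without NEM.
2. Lyse the cells, shear the DNA and incubate at 55 °C for 30 minutes.
3. Bring 200 µg of each sample to 200 µl with its own lysis buffer. Add 40 µl of beads at 50 µg/µl, followed by 400 µl of absolute ethanol, and mix.
4. Separate on a magnet, remove the liquid and wash twice with 80% ethanol.
5. Resuspend in 50 mM HEPES, pH 7.7, since digestion does need mild alkalinity. Digest with 2 µg of trypsin and 2 µg of Lys-C. The pair leaves at least a third fewer missed cleavages than trypsin alone.
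6. Collect the digest, elute once more and pool. Expect roughly 100 µg of peptides or more. The shortfall includes losses in washing, digestion and elution, so do not read it as failed binding.
7. Take equal peptide amounts, reduce the reversibly oxidized cysteines and remove the reductant. Carry out your thiol enrichment and TMT labeling, using mildly alkaline buffer for the labeling, and acquire the spectra.
8. Divide each site's signal in the blocked sample by its total-thiol signal to estimate the oxidized fraction. Identify the sites where peroxide alone raises that fraction.
9. Rank the compounds by how close they keep those sites to untreated values across replicates, and take the best one into the animal study.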